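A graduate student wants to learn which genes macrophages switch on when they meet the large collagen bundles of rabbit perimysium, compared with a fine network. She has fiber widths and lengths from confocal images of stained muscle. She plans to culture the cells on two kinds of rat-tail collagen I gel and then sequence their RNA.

**How should she obtain the bundles?** She should gel collagen at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, around 200 mg/mL, then wash. Relying on 4 °C gelation would probably leave fibers undersized, weakening her contrast.

**Would 1000 kDa PEG sharpen that contrast?** No. At identical occupancy, its fibers are shorter and thinner, conceivably from increased viscosity, and closer to uncrowded collagen, the finest.

**What must she check before sequencing?** Evidence is sparse, so she should compare imaged fibers with the muscle's. She should also measure stiffness, which could itself alter expression.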